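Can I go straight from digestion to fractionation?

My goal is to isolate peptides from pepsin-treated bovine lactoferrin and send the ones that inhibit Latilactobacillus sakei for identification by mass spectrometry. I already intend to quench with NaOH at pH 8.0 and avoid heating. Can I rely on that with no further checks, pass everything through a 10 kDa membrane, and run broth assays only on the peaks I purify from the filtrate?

Yes, rely on the quench. Add 1 M NaOH in small portions until you reach pH 8.0, and pepsin will be inactive. Against at least one L. sakei strain in broth, this also gives around twentyfold greater potency than the conventional 15 minutes at 80 °C. You do not need a heated comparison to justify your choice.

You do need to assay the unfractionated digest, because a good quench does not ensure that activity survives separation. The filtrate below 10 kDa has no detectable antibacterial activity, although free lactoferricin should end up there. The 10–50 kDa cut is roughly sixtyfold less potent against L. sakei than the complete digest. Material lost on the membranes may account for some of this. Either way, your present plan could leave you identifying inactive peaks while discarding a useful preparation.

Measure the complete digest's minimum inhibitory concentration on your strain first, with a control containing the same pepsin and salt. Then keep both retentate and filtrate, compare them with that starting value, and purify further only where you find inhibition.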